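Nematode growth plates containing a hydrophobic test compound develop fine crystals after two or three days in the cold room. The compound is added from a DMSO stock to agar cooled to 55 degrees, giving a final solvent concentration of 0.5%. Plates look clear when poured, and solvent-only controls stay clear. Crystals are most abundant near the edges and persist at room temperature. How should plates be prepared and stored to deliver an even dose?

Pour the plates fresh, keep them out of the cold room, and use them within a day or two. The compound is most likely supersaturated and crystallizes on cooling, with drying at the edges making it worse. Discard plates with crystals, since their dissolved dose is unknown.

- Check that the stock is fully dissolved, warm it, and add it to the 55 degree agar while stirring to avoid local precipitation.
- Pour equal volumes promptly on a level surface, and dry only until surface moisture disappears.
- Store plates in a sealed, dark box at assay temperature. Seed with concentrated bacteria so you need not wait for a lawn.

To find your working limit, pour the current concentration, half and a quarter. Keep sealed plates both cold and at assay temperature, and inspect daily for the length of an experiment. Crossed polarizers make small crystals much easier to see.

If sealing alone prevents crystals, drying was responsible. If only cold plates crystallize, warmer storage solves it. If both do, use the highest concentration that stays clear.

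For longer storage, refrigerate plain agar plates and dose them the day before use, although poorly soluble compounds can deposit unevenly on the surface. If you need a higher dose, try a cyclodextrin carrier or short liquid exposures with matched vehicle controls, since DMSO above about 1% can itself affect worms.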